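When you measure arrestin recruitment by BRET in transfected cells, too much receptor can hide the agonist response. In HEK293T cells with β-arrestin 2-RLuc, highly expressed human P2Y1-Venus gives a raised baseline and no detectable response to ADP. With less receptor, the response appears. Testing only one high expression level would wrongly suggest that the agonist does not recruit arrestin.

The response is masked because abundant receptor has already recruited arrestin before you add ligand. The baseline persists when apyrase is added to degrade ADP in the medium, so it probably reflects spontaneous receptor activity, although locally released nucleotides could contribute. Lowering expression works either way.

For P2Y1 agonist measurements, reduce the receptor plasmid, and find a suitable amount as follows.

1. Keep the arrestin plasmid fixed. As a starting screen, transfect your usual receptor amount, 10-fold less and 100-fold less. Include cells with tagged arrestin alone, and check that donor luminescence stays constant.

2. At each level, read vehicle, agonist and inverse agonist. For P2Y1, read 15 minutes after adding 10 µM ADP or 10 µM of the inverse agonist MRS2179.

3. Compare vehicle with arrestin alone to judge the baseline, and each ligand with vehicle to judge its response. Expression was masking the agonist if a high baseline falls with inverse agonist and an agonist response appears with less receptor plasmid.

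At low P2Y1 expression, expect to gain a detectable agonist response and lose the inverse agonist response. Don't assume that the agonist's full effect has been recovered.

Check first before applying this to other receptors, arrestins, tags or cells, or to native expression levels. The warning sign is a raised arrestin baseline, and constitutive activity on another pathway is not enough to predict masking. P2Y12, for example, is constitutively active on Gi but has no raised baseline in this assay. A low baseline with no response at any expression level argues against masking: the agonist may not recruit arrestin, or the assay may not detect it.

Keep your usual receptor amount when it already gives a good agonist response. High P2Y1 expression also remains the right choice for measuring inverse agonists, which need a raised baseline to act on.

If the agonist response is flat and the baseline is high, titrate the receptor down before calling the agonist inactive. Then use the level with the clearest reproducible rise for agonist work, and keep the high level for inverse agonists.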